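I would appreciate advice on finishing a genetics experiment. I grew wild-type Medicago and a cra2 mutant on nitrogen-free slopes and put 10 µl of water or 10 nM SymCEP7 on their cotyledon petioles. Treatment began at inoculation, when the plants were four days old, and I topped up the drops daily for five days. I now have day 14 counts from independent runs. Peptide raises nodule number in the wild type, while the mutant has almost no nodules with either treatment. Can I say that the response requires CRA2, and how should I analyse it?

Yes, that is the natural reading, and an ordinary genotype-by-treatment analysis will serve.

A missing response to petiole treatment can mislead when someone has borrowed the concentration from a root assay. On the shoot, SymCEP7 stops promoting nodulation at 100 nM and inhibits it at the root dose of 1 µM. Starting a day after inoculation may also lose the benefit. You used 10 nM from inoculation onward, and your wild type responded, so neither concern applies.

1. Assemble a table with one row per plant, recording genotype, treatment, plate, run and nodule count. Retain healthy plants with no nodules, because those zeros are real observations.

2. Plot all four groups separately for each run. Check that the wild-type increase does not depend on one unusual plate.

3. Fit a count model, such as a negative binomial model, with genotype, treatment and their interaction. Include run as a block and plate as a random effect. If a mutant group is so close to all zeros that the fit fails, work with plate means and resample plates within runs.

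4. Estimate peptide minus water for each genotype, in nodules per plant, with confidence intervals.

5. Compare those two differences directly. A significant result in one genotype and a nonsignificant result in the other does not itself establish that they differ.

6. If the analysis bears out the pattern, report that shoot-applied SymCEP7 increases nodulation in the wild type and fails to restore it in the mutant. State the mutant's low baseline as well.

That supports a requirement for CRA2, although counts alone do not demonstrate binding. For a readout that does not depend on making nodules, you could measure shoot miR2111 precursors after 48 hours of treatment, expecting a rise only in the wild type. Your dose and timing can stay as they are.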